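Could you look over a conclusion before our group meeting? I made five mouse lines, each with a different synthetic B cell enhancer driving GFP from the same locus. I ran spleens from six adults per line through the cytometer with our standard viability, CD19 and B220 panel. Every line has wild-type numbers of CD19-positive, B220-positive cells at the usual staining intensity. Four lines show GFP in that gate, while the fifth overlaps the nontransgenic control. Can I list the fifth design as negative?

Flat GFP histograms arise when the target cells are present but make no detectable reporter. A tissue can also lack GFP because the line has lost those cells or altered their identity, and neither a common locus nor positive sister lines would exclude that. It becomes a concern when GFP is your only means of seeing the population. Your panel identifies B cells independently of the transgene, and their numbers and staining are normal, so your reading is right and you need no additional stain.

Finish the analysis as usual. Apply the same live, single-cell and B cell gates to all samples, and set the GFP threshold on B cells from the nontransgenic control. For each mouse, tabulate the B cell count, the percentage above threshold and the median GFP intensity.

Then present four of five designs as active. For the fifth, say, "No GFP was detected in CD19-positive, B220-positive splenic cells from six adults." Keep the claim to adult spleen, since you have not examined developing cells in the marrow.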